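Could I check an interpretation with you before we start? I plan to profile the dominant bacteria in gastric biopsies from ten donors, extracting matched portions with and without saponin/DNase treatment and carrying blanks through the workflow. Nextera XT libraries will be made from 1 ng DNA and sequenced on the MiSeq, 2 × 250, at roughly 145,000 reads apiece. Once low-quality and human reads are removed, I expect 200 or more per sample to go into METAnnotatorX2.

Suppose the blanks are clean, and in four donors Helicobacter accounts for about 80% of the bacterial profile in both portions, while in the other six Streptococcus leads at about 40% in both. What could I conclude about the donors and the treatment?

The first consideration is whether 200 reads can support these proportions. If most are classified as bacterial, the rough 95% sampling margin is six percentage points around 80% and seven around 40%. Noise could hide rare taxa or swap two closely ranked genera, but it could not plausibly create profiles this different and repeat them in matched portions.

A second concern is that saponin/DNase can remove DNA from fragile or already damaged bacteria along with host DNA, potentially depleting Helicobacter. The untreated portions test this directly. A loss large enough to change the dominant genus would make the pairs disagree, and they agree. Smaller biases remain possible, since paired differences below roughly ten points are within sampling noise.

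Reagent contamination also matters in biopsies with little bacterial DNA. However, a contaminant supplying 40% of the profile should appear in blanks carried through the workflow, so clean blanks make that explanation unlikely.

The supported conclusion is that four donors have Helicobacter-dominated biopsy profiles and six have profiles led by Streptococcus, and that treatment did not materially change the dominant genus or its approximate share. These are relative DNA abundances, so they do not establish bacterial load, absence of Helicobacter in the six, or whether the streptococci are resident or swallowed. Whether treatment actually enriched bacterial DNA is a separate question, answered by comparing the human and bacterial read fractions within each pair before filtering.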